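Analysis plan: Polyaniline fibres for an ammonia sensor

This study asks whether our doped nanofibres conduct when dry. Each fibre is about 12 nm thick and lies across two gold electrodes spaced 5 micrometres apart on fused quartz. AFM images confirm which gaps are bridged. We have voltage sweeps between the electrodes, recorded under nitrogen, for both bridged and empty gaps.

These currents arise when charge travels sideways from one electrode to the other. Thinness becomes a concern when a tip presses material against a conductive substrate, where leakage can mimic conduction up to roughly 20 nm. Our path runs for micrometres over quartz, so no height cutoff applies.

We will fit dI/dV near zero volts as usual and call a fibre conductive if its slope clearly exceeds those of empty gaps. Experience with stray current is mixed across labs, and those blanks will check our own background.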